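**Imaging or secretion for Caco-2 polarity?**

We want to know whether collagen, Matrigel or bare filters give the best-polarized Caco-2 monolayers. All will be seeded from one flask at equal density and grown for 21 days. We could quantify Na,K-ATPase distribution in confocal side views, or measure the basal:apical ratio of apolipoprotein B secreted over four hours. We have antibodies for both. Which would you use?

**Best answer**

Passage history often confounds Caco-2 comparisons, but seeding from one flask removes that concern.

Think instead about the journey your analyte makes: it meets a different obstacle in each group. Unequal obstacles can produce unequal readings from identical sources, especially if there is little time to get through.

Lipoproteins delayed in a matrix would lower your basal reading, making a good coating seem to impair polarity. There is a warning from porcine retinal pigment epithelium, where four-hour VEGF ratios can look flat or reversed on coatings even though the membrane marker BEST1 is correctly basolateral. Trapping is only a suggested cause there, and for your cells and protein the whole effect remains a suspicion.

I'd rank by marker localization, as is advisable for those retinal cultures, with secretion in a supporting role. Confirm that your side views resolve both surfaces. Divide summed Na,K-ATPase fluorescence by signal area on each side, calculate basolateral over apical, and average across independent seedings. To test the suspicion, sample medium before fixing the same filters. If coating lowers the secretion ratio while the imaging index holds, keep the imaging rank.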